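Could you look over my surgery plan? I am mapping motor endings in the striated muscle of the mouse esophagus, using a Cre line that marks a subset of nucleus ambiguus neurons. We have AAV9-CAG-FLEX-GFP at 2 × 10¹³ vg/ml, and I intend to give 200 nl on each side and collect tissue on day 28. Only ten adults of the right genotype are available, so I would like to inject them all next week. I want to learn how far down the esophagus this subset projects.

Lower the dose before committing those mice. Your plan delivers 4 × 10⁹ vg per side to the ventrolateral medulla, where AAV has been reported to cause abrupt toxicity after two to three weeks. You could lose the cohort before day 28 despite flawless surgeries.

Mix 1 µl of stock with 9 µl of cold sterile PBS. On one side, place three 50 nl deposits roughly 300 µm apart along the nucleus, waiting five minutes before each withdrawal. This totals 3 × 10⁸ vg.

Begin with a few Chat-Cre animals, which double as positive controls, and keep them for all 28 days. Agree on humane endpoints, then record weight, breathing and activity daily, taking particular care from week two. A late decline calls for less virus.

This starting dose comes from limited experience with cardiac tracing, so let the pilot tell you whether esophageal endings are visible. Stain sections for GFP and confirm expression in ChAT-positive ambiguus cells. If the endings are faint, work on the staining before adding vector.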